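A condition chosen to help an experiment can also remove a loosely attached component, which then seems never to have been there. The enzyme complex formate hydrogenlyase keeps its hydrogenase activity when purified in oxygen-free gas containing hydrogen, yet loses nearly all of one subunit, possibly because hydrogen weakens the contact. The sturdy core gives no warning.

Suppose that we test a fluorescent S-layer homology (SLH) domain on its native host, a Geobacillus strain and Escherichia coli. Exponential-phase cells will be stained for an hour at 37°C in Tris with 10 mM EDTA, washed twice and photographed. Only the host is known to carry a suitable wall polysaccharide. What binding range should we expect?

Here too, a helpful treatment reaches the fragile exterior of the specimen, and whatever it dislodges will look naturally absent. EDTA corresponds to the gas, lipopolysaccharide and S-layers to the loose subunit, and the host's anchored polysaccharide to the core, although the chemistry differs. Expect a bright host and a range that may be falsely narrow.

An SLH domain can label untreated E. coli and Geobacillus yet label neither in EDTA, probably because its ligands lie in the disrupted layers. Split every culture, including expected negatives, and stain with about 0.16 µM probe, with and without EDTA. Let the untreated cells define the range, and include species that label only in that condition.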